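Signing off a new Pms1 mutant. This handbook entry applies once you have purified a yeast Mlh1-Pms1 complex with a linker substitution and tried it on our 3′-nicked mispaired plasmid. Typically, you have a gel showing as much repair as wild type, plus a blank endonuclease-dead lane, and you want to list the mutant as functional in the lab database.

1. Compute total KCl as Σ(concentration × volume)/reaction volume, including protein stocks, because they carry salt.
2. Repeat repair alongside wild type at 100 and 140 mM. The lower level can hide faulty activation even in endonuclease-dependent repair.
3. Lower the upper level if wild type weakens, since 140 mM rests on sparse evidence.
4. Assay nicking at identical totals so that the assays are comparable.
5. Compare background-subtracted mutant/wild-type ratios across at least three experiments. A drop with salt marks a defect.
6. Confirm passes genetically, because cells demand additional functions.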